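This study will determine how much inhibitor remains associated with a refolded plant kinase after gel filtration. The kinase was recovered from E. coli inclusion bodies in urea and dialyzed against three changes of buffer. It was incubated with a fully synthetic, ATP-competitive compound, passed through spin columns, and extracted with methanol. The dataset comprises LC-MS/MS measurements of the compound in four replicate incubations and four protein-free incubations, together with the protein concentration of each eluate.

The protein-free incubations will serve as the background. An additional extraction of untreated protein is needed when the analyte could have accompanied the protein out of the expression host. ATP and ADP can do so even after denaturation and dialysis, and a blank lacking protein would overlook them. The analyte here is a synthetic compound that E. coli does not make and that the kinase first met during the assay. Ordinary blank subtraction is therefore appropriate.

Peak areas will be converted to moles against a calibration curve. The mean amount in the protein-free eluates, which represents free compound passing through the column, will be subtracted from the amount in each kinase eluate. That difference will be divided by the moles of kinase recovered in the same eluate, since using the amount loaded would confuse column losses with poor binding.

We will report the mean ratio and its confidence interval, including uncertainty in the blank, and conclude that inhibitor is retained if the interval lies above zero. Because the complex may dissociate on the column, the ratio will be presented as a minimum occupancy.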